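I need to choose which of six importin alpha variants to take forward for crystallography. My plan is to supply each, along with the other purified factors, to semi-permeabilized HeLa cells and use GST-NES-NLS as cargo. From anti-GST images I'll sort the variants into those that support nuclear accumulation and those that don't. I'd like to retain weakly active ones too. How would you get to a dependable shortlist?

Your shortlist depends on seeing faint nuclear accumulation, and in a conventional detergent-free mix, cytoplasmic background could make a weak variant look inactive. Settle that before sorting anything. With this cargo in HeLa cells, 0.01% Triton X-100 during import lowers background, and nuclei still load and exclude antibodies.

First, use wild-type importin with 1 µM cargo for an hour at room temperature. Compare no additive, 0.01% Triton and 1% BSA, seeking less cytoplasmic staining with no loss from nuclei. BSA is a reasonable reserve, though slightly less effective by eye.

Next, verify the barrier at the end of that hour. With detergent omitted from staining, a PARP antibody should label nuclei exposed to 0.25% Triton and leave those in 0.01% unlabelled. Unfixed nuclei should also keep out a cargo-sized dextran. If only the Triton sample admits it, use less or choose BSA.

Treat the scores as endpoint comparisons, since Triton may alter absolute rates. Then run all six variants in the same validated mix, alongside wild-type and no-importin controls, and shortlist those that reproducibly exceed the negative control.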